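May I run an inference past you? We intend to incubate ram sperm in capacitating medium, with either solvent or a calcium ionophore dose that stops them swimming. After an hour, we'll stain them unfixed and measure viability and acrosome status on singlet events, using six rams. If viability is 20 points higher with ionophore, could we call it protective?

Your treatment could change which cells qualify for counting, and percentages shift whenever a filter rejects one group selectively. Fungal sequencing surveys can lose a dominant genus this way, because its reads, for unknown reasons, fail quality screening.

In stallions, motile sperm clump in capacitating medium and are gated out, depressing integrity by 20–30 points and exaggerating total acrosome reaction. Immobilization releases live cells, mimicking protection. I'd suspect that in rams too, so your conclusion wouldn't yet follow.

Check the controls for clumps and for viability below total motility. Then run both groups with fixable viability dye, followed by 2% paraformaldehyde, and only afterwards disperse with 1% Triton X-100 and Accumax. If clumping explains the difference, control viability should rise to about its motility or higher, and the apparent protection should vanish.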